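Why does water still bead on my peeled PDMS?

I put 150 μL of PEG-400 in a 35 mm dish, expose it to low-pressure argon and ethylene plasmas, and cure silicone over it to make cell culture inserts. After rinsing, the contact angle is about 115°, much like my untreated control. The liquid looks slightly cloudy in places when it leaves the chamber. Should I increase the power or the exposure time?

Reduce the PEG first. Yours is about 155 μm deep, and it should be 20–30 μm. Over roughly 50 μm, the skin fails to close or survive casting, probably because its folds cannot reach the bottom for support.

Activate an empty dish with Ar/O2, weigh it, and flood it with about 1 g. Drain it upside down at 35° in vacuum, starting with an hour. Reweigh, adjusting the time until about 22–32 mg remains. Evidence across dish sizes is thin, so confirm that plasma gives a fully matte skin before pouring.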